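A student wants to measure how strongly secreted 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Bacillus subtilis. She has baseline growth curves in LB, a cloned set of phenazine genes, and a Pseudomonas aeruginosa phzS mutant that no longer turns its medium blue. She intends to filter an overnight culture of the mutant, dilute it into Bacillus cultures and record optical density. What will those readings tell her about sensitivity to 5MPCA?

Each reading reflects three contributions: 5MPCA activity, other secreted products and nutrient depletion. Isolating the first dictates the procedure.

First, the compound must be present. PhzM makes it and PhzS consumes it, but accumulation equals production minus all losses. Disrupting phzS therefore guarantees nothing, and the mutant's supernatant can contain almost none. Instead, use E. coli K-12 constitutively expressing plasmid-borne phzA-G, phzM and phzS frameshifted at nucleotide 998. Omitting phzS altogether is untested.

Second, yield depends on selection. Grow the producer overnight in shaken LB at 30 °C with antibiotic, provided Bacillus tolerates it. Spin at 7,000 × g for five minutes and filter at 0.22 µm. Since results differ among laboratories, verify m/z 239.0815 by positive-mode LC-MS.

Third, activity depends on reduction and oxygen. Add dithiothreitol to 5 mM immediately before testing aerated twofold dilutions, starting undiluted. Check dithiothreitol alone too.

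Finally, account for the other contributions using empty-vector filtrate with matching dilution, antibiotic and dithiothreitol. The remaining difference belongs to 5MPCA together with its spontaneous red derivatives.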